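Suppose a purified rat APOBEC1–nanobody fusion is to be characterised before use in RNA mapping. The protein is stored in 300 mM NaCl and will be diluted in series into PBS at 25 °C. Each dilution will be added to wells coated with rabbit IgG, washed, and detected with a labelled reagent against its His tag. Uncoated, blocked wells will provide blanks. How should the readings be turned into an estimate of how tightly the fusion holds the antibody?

Begin with what generates the signal. Let F be the free fusion concentration and K the dissociation constant. At equilibrium, K equals F times the ratio of empty to occupied antibody sites. Rearranging gives an occupied fraction of F/(K + F). If detection is proportional to bound protein, the blank-corrected reading is S = Smax × F/(K + F).

An editing assay would also depend on how much C becomes U. That is where purified rat APOBEC1 fusions without cofactors can fail, showing no Sanger-detectable editing at 75 mM NaCl or at 25 °C. Laboratories differ on this, so editing is best started at 37 °C in about 20 mM NaCl, with saltier and cooler reactions as a check.

Here the reading comes from the His tag, and catalysis appears nowhere in the equation. High salt is fine for storage, and PBS suits binding and washing.

Keep the planned buffers, use fusion in excess over antibody sites, subtract the blanks and fit Smax and K. Report K as an apparent value, because washing disturbs the equilibrium.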